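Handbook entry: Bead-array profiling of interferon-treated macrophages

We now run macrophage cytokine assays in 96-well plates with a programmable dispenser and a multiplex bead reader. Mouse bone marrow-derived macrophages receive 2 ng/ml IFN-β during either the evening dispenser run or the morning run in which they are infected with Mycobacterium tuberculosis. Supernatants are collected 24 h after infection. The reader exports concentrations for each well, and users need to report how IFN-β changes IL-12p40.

1. Record the interval from IFN-β to infection, and never pool evening and morning runs. Addition 0–2 h ahead lowers IL-12p40 and TNF-α, whereas addition 8–12 h ahead raises them, TNF-α more modestly. An average can hide both effects.

2. Program additions at 12, 8, 4, 2 and 0 h before one shared infection, and harvest everything together. This varies the lead while holding the length of infection constant.

3. Apply one washout rule throughout. Otherwise, early exposure is confounded with continued exposure.

4. Divide each treated concentration by that of identically handled, untreated infected wells. A ratio above one means enhancement. Estimate the ratios and their crossing point from independent experiments, since wells on one plate share a cell preparation.

5. Check the 0 h wells before claiming a reversal. They should lose roughly two thirds of their p40, showing that suppression works in these cells.

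6. Include beads for IL-10, TNF-α and IL-1β. Although IL-10 inhibits IL-12, it rises under both schedules and cannot tell you which way p40 went. IL-1β suppression should fade with a 12 h lead without reversing.

7. To test IL-10 dependence, compare treated-to-untreated ratios with and without IL-10 signaling at each lead. Raw differences mislead because removing that signal raises the baseline.

8. Test type I IFN receptor knockouts separately, because deletion does not simply mirror addition. Without added IFN-γ, expect less p40, TNF-α and IL-10, but more IL-1β.

9. Label the result as p40. Bioactive IL-12p70 stays very low after pretreatment.

Evidence for the reversal is limited, and priming remains an unproven explanation. Repeat the series whenever the dose, stimulus or cell type changes, and draw no conclusions about protection in animals.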